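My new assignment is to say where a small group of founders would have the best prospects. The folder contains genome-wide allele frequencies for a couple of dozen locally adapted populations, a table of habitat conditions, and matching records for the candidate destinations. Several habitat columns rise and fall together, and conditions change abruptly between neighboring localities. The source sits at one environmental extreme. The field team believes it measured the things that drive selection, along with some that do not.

If I rushed this through one all-variable model, I could reject good destinations because of coefficient noise. So few populations cannot settle which correlated column deserves the credit, and a genomic offset would treat those estimation errors as maladaptation. Given that the drivers were probably measured, I would rather tolerate the repeated counting that comes with fitting columns individually.

So I will put sources and destinations on one standardized scale, keep all L SNPs that clear quality and frequency filters, and read the number of latent factors off a genetic PCA. Then comes the important part: each habitat variable gets its own latent factor mixed model, and its effects become one column of B. For a source-to-destination difference d, I need dᵀBᵀBd/L, with lower being better. I must use the whole matrix, since totaling per-variable offsets drops the off-diagonal terms.

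Support for this choice rests on simulation alone. I will set my ranking beside those from squared Euclidean distance and leading environmental components, rerun with each population removed, and mark unstable positions as unresolved.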